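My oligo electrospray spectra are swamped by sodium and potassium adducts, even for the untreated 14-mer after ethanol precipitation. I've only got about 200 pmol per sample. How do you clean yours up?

I'd use a C18 pipette tip with an ion-pairing wash, which suits 200 pmol well. Ethanol precipitation leaves metal counterions on the phosphates, especially if you used sodium acetate, so they need exchanging for a volatile cation.

Wet the tip with 50% acetonitrile and equilibrate it with 0.1 M triethylammonium acetate (TEAA), pH 7. Load the sample in 10 µL of the same buffer, pipetting up and down ten times. Wash five times with fresh TEAA and three times with water, then elute in 5 to 10 µL of 50% acetonitrile. Dilute to about 5 µM and spray in negative mode. Practice on the untreated 14-mer, and keep the flow-through until you've seen a signal.

Use LC-MS grade solvents and polypropylene throughout, since glass is a common source of sodium. If adducts persist, add about 25 mM each of piperidine and imidazole just before spraying, unless your treated samples are base-labile, in which case use 10 mM ammonium acetate. If a known clean oligo also shows adducts, flush the lines and clean the source.

Without tips, precipitate twice from 2.5 M ammonium acetate with three volumes of ethanol and linear polyacrylamide carrier, though recovery of a 14-mer can be poor. For many samples, ion-pair LC-MS with triethylamine and hexafluoroisopropanol desalts online and needs only 10 to 20 pmol.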